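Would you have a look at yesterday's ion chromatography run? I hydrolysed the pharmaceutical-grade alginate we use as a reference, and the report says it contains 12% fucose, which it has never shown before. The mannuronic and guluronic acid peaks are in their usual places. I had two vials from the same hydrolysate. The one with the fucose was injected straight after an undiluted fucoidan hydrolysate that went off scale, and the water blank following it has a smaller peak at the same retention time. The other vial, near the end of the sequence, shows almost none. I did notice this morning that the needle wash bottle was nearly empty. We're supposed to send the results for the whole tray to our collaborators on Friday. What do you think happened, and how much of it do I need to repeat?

This is almost certainly carryover from the overloaded fucoidan, probably worsened by the low needle wash. The smaller peak in the blank and the nearly clean second vial both fit, so you shouldn't need new hydrolysates.

1. Refill and prime the wash, flush the injector and column, and run blanks until fucose disappears.
2. Inject your top standard and then a blank. Persistent carryover suggests a dirty needle seat or worn rotor seal.
3. Rerun fresh aliquots of the reference and everything between the fucoidan and the first clean blank, plus later samples with low fucose. Run the fucoidan last, diluted about 100-fold.

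Earlier results can stand if their blanks and standards passed. If you can't establish where the carryover ends, rerun everything after the fucoidan overnight, leaving time before Friday.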